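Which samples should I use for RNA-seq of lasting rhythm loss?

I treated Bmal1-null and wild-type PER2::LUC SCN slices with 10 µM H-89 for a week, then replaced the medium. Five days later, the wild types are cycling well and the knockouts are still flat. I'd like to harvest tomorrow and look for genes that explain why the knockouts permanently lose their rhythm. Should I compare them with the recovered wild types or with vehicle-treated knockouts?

Postpone the harvest, because you haven't shown permanent loss. After days in H-89, Bmal1-null slices usually restart only after a second washout, even though the inhibitor is reversible and wild types rebound immediately. You could be sequencing a temporary pause. Move every group into fresh, drug-free medium with luciferin again and record for at least a week. Look for repeated peaks spaced like each slice's baseline, however irregular. Evidence for this pattern is limited, so tally recovery after each change. If any stay flat, check viability, then compare them with identically handled vehicle-treated knockouts.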